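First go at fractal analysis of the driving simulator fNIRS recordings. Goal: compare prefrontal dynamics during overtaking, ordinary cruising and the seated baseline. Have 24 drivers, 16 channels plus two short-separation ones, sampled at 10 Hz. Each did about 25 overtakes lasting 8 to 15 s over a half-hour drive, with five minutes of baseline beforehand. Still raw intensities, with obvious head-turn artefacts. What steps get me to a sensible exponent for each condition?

You can get exponents for baseline and driving, but not a sensible one for overtaking alone. An overtake lasts about one haemodynamic response, and joining them creates artificial scaling. I'd do the following in MNE-NIRS or Homer3:

- Convert to optical density and drop channels with a scalp coupling index below about 0.7.
- Correct motion with TDDR and inspect for leftover steps. Repeat with wavelet correction as a check, because both can alter slow fluctuations.
- Convert to HbO and HbR, then regress out the short channels. Skip the usual band-pass filter, which distorts scaling.
- Regress overtaking responses out of the drive and split it into five-minute sections to match baseline.
- Run DFA with about 12 log-spaced windows from 5 to 30 s, checking that the log-log plot is straight. Mayer waves near 0.1 Hz can bend it, and this narrow range gives only a short-range exponent.
- Average across sections and prefrontal channels, then compare within drivers.

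For cruising alone, use uninterrupted stretches of at least two minutes, if you have them, with equal baseline lengths and windows up to about 20 s. For overtaking, compare GLM response amplitudes against cruising.

Head turns will coincide with overtakes, so run the same comparisons on the short channels. A matching effect there points to motion or systemic physiology.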